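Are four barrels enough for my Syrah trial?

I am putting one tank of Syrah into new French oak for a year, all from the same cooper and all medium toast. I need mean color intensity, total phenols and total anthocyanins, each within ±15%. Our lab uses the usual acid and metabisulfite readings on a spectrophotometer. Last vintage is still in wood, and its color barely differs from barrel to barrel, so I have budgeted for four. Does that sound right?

Four should cover color and phenols, but your anthocyanin assay could need dozens. It subtracts scaled sulfite-resistant color from total pigment color. Once about half the pigment has polymerized, modest shifts in either reading move the small remainder a lot. The between-barrel coefficient of variation (CV) can reach 30–50% while color stays near 3%, even with one cooper. At 40%, four barrels give about ±64%.

Here is how to set your order.

1. Sample last vintage's barrels separately at about twelve months. Calculate a CV for each measure as 100 times the standard deviation of the barrel means divided by their average.

2. Run HPLC or the pH-differential assay on those same samples before buying more oak or dropping anthocyanins. These can give CVs of 3–10%, but the evidence is thin and the gap is unexplained, so check it in your wine.

3. Separate out laboratory noise. With m replicates, observed CV² = barrel CV² + assay CV²/m. Expect the barrel term to dominate your sulfite results, in which case extra replicates hardly help.

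4. For your most variable essential measure, increase n until n ≥ (t × CV/15)², using the two-sided 95% t value with n − 1 degrees of freedom. You need about thirty barrels at 40% and five at 10%.

5. If you also want to detect a d percent departure from a fixed target, use n = (2.8 × CV/d)² for 80% power at 5% significance. Double that per group to compare two treatments.

6. If the count is unaffordable, accept a wider interval, or lead with color intensity or polymeric pigments if they answer your question.

7. At the end, recalculate the CVs and report the intervals you actually obtained.

My figures are only starting estimates for new, medium-toast French oak, so let your own override them.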